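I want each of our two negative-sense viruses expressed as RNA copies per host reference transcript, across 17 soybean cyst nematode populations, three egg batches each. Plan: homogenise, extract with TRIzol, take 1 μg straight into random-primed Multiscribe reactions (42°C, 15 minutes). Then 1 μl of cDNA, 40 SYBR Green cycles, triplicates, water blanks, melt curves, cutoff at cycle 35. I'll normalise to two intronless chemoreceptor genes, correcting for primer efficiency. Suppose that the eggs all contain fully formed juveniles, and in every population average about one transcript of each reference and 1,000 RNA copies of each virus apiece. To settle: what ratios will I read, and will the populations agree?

The true ratio is 1,000, but I need to ask whether both sides of it count RNA. These viruses have no DNA stage. The references do have genomic copies, there is no DNase step, and intronless genes give identical products from DNA and cDNA. Neither melt curves nor water blanks would reveal that.

Would TRIzol leave enough DNA to matter? A formed juvenile has at least several hundred nuclei, so I estimate roughly 1,000 genomic copies of each reference per egg, against one transcript. Just 0.1% carryover would match the RNA. A plausible 1% would give ten copies per transcript, each with two amplifiable strands and no losses in reverse transcription. At 50% reverse transcription yield, I would have 500 viral strands against about 20 reference strands, a ratio near 25.

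Could that error cancel between populations? It would only if DNA carryover and reverse transcription yield were constant, and carryover depends on how each aqueous phase was drawn off. Threefold more DNA would look like nearly threefold less virus. Both references would shift together and so appear reassuringly stable, while correcting for primer efficiency would fix nothing.

I also wonder whether such rare transcripts would miss the cutoff. However, each reaction should represent roughly hundreds of eggs, probably enough to cross before cycle 35, and DNA would bring the signal earlier still.

So I expect ratios well below 1,000, roughly tens to low hundreds depending on carryover, with batch scatter and spurious population differences in which both viruses rise and fall together. I would treat the RNA with DNase, run controls without reverse transcriptase for every extract, and switch to abundant, stable references with primers spanning exon junctions. If the chemoreceptors must stay, I would want those controls negative or at least five cycles later than the cDNA.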